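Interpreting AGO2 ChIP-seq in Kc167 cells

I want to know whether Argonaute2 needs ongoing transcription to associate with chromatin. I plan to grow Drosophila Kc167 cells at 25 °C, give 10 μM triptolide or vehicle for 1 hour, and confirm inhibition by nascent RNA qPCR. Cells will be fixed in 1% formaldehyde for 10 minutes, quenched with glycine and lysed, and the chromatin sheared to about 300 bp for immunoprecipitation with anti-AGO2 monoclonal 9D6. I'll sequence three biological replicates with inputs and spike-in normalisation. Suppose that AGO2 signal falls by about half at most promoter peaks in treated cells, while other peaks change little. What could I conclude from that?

I picture what happens at a promoter during that hour. Triptolide enters the cell and inhibits the XPB subunit of TFIIH within minutes, preventing new initiation. Paused polymerases then elongate or terminate without being replaced, and most genes progressively empty. The drug acts covalently, so transcription will not restart during brief handling, and formaldehyde captures the inhibited state.

Could the cell simply be running out of AGO2? Halving the protein in an hour would require a half-life of about an hour even if synthesis stopped immediately. Existing mRNA continues to be translated, however, and Argonautes are generally stable for many hours. A general shortage would also tend to lower the other peaks, which hold steady after spike-in normalisation. Weak sites could be preferentially sensitive, but the large depletion needed is unlikely this early.

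Polymerase loss is more plausible, because triptolide promotes degradation of its largest subunit, Rpb1, and that may be under way by an hour. Yet promoters lose engaged polymerase as soon as turnover outpaces initiation, whether or not the protein is subsequently destroyed. Degradation would therefore mostly remove polymerase that could no longer transcribe. It limits how precisely I can name the mechanism, but AGO2 would still be responding to the loss of transcribing machinery. A western blot for AGO2 and Rpb1 would document both protein levels.

With inhibition confirmed, I would conclude that AGO2 association at most promoters depends partly on ongoing transcription, with about half the signal lost within an hour, while binding at the other sites is largely independent over that period. I could not say whether AGO2 is held by nascent RNA, engaged polymerase or associated factors, or that the remaining half would survive longer inhibition. Flavopiridol, which blocks productive elongation while retaining paused polymerase, would help refine the mechanism, but the basic conclusion stands without it.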